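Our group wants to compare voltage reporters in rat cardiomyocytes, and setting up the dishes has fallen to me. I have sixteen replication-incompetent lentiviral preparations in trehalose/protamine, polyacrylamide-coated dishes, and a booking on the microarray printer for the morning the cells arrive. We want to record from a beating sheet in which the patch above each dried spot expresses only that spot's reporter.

These cells hardly migrate, so I can coat the whole gel with fibronectin and print only the vector. What matters most is keeping that vector in place. My instinct is to rinse away the excess, yet dried vector appears to remain largely on the surface, and a rinse may spread it. Washing just after attachment could likewise shift cells that already carry it.

I will hold the printed dishes on ice and gently seed them, unrinsed, the same day. Cardiomyocytes get an undisturbed hour at room temperature to attach. After that I will top up the medium without removing any, move the dishes smoothly into the incubator, and make the first exchange at 48 hours.

The evidence that rinsing does harm is qualitative and comes from HEK293 cells, so I should check it in mine. I will print duplicates, leave some positions without vector, and rinse one spare dish from the same run. Rinsing enters my protocol only if it lowers the fraction of fluorescent cells at those empty positions.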